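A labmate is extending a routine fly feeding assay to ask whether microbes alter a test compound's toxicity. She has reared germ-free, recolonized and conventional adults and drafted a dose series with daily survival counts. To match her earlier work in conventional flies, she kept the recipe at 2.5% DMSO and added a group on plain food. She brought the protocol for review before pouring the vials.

Keeping the old recipe seems to preserve comparability, but 2.5% DMSO can itself kill germ-free adults while sparing conventional ones. Plain food controls cannot rescue a dose-response curve obscured by those deaths. She should use 0.25% or less throughout, including fresh conventional groups. A fully dissolved 400× stock at 250 µL per 100 mL gives 0.25%. That level is not proven harmless, so she should first compare vehicle with plain food in every microbial condition, recolonized flies included, and lower it if survival differs. Each dose is then judged against its own condition's vehicle.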